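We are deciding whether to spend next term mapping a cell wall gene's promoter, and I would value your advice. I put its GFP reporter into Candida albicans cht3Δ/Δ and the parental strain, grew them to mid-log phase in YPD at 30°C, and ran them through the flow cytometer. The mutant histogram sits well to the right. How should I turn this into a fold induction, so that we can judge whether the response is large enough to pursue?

The detail that matters is that a Cht3-deficient strain was grown in YPD broth, where it forms chains. A chain passes the laser as one event carrying several cells' GFP, so an unchanged promoter can look induced severalfold. Gating your existing files is risky because the few free cells may be atypical.

Repeat the measurement under conditions that let the mutant separate. Grow both strains at 30°C on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). After 24 hours, restreak onto fresh plates for another 14 hours. Harvest straight into PBS, wash and resuspend, without returning to broth.

Support for this preparation is only qualitative, so confirm microscopically that both strains are mostly singles and budding pairs. Gate on area versus width in forward scatter, then side scatter, and check that singlet fractions agree. Now divide the mutant's background-corrected fluorescence by the parent's.

That ratio describes plate-grown cells. If your project concerns induction in YPD specifically, measure individual cell bodies by microscopy before committing the term.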